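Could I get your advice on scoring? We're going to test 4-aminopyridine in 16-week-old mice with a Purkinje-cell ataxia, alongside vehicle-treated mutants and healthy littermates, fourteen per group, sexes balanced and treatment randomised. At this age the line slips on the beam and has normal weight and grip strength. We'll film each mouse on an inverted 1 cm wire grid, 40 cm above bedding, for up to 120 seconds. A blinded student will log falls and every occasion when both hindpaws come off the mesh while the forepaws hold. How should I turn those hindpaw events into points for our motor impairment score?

Before assigning points, consider what a mouse is doing when it hangs by its forepaws. It may have lost its footing, which is plausible with a Purkinje-cell defect. But healthy mice also let their hindquarters swing free while climbing under a cage lid, turning or reaching for a way down. Your definition captures both, and a score needs more events to reliably mean worse function.

Weakness and body load are unlikely to confuse things, since grip strength and weight are normal. Sex differences in climbing are covered by your balanced groups. Blinding protects against biased logging, although even a perfectly accurate observer cannot make an ambiguous behaviour specific to ataxia.

Time on the grid matters more. A badly affected mouse that falls after ten seconds has little opportunity to collect events, whereas a healthy littermate has two minutes. Dividing by hanging time would correct the exposure, but leave the question of meaning untouched. An unsteady animal may cling motionless with all four paws and record none, while a capable one explores, dangles and recovers repeatedly. Indeed, holding on by the forepaws and swinging back up takes considerable coordination.

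That ambiguity could reverse your drug result. If 4-aminopyridine improves coordination and the mutants move more freely, their hindpaw releases may increase, and you would score a benefit as deterioration. A dose that left them unwell and still could look therapeutic. I cannot be sure which way the counts will run in your line, but I am fairly confident that they cannot be assumed to track impairment.

I would therefore give these events no points. Keep them as a separate descriptive measure, reported per second on the grid for all three groups, and report latency to fall as a secondary outcome, allowing for the 120-second cap. Make beam slips per crossing your prespecified primary measure, because that is where you already know these mice have a deficit for the drug to correct.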